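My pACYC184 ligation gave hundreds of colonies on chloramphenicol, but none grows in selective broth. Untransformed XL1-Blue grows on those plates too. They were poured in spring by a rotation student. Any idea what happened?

Your plates aren't selecting, so those colonies are almost certainly untransformed cells, which the broth then correctly stops. XL1-Blue should be chloramphenicol sensitive. The drug is fairly stable in cold plates, so I'd suspect it was omitted or underdosed, followed by deterioration in storage. They could also be mislabelled tetracycline plates, since XL1-Blue resists that. Getting separate colonies rather than a lawn would fit a weak dose.

Discard the batch and pour fresh plates at 25 to 34 µg/ml, using a new 34 mg/ml stock in ethanol and adding it once the agar is about 55°C. Retransform with the leftover ligation, allowing an hour of recovery in SOC, and include no-DNA and uncut pACYC184 controls. Give the colonies up to 24 hours. If no ligation remains, replica plate the old colonies onto the new plates, as real transformants may be hiding among them.

If untransformed cells still grow, get a clean stock of competent cells. If only the uncut plasmid gives colonies, check your cloning site before repeating the ligation. EcoRI and NcoI cut inside pACYC184's chloramphenicol resistance gene, so an insert there means selecting on tetracycline, in a sensitive host such as DH5α. Growing one of the uncut control colonies in your selective broth will also confirm that the broth is right.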